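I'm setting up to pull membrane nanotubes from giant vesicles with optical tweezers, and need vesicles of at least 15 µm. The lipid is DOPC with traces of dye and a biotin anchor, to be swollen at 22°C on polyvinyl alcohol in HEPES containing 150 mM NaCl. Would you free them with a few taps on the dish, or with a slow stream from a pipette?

People often ask whether swelling needs heat, but DOPC is fluid far below 22°C. The less obvious issue is that your growth solution also sets the starting point for detachment. Where it leaves objects huddled on their substrate, a blow tends to loosen the huddle intact.

Your NaCl does this, by a mechanism still unproven. It produces crowded, attached half-spheres instead of the separate vesicles that taps release in low salt. Tapping would deliver clusters, where contact with neighbours would confuse the membrane tension behind each force reading.

Use the slow stream, together with a small lipid deposit. Start with 5 µl at 1 mg/ml across a 22 mm circle. Once it has been vacuum dried for two hours and swollen in 1 ml for one, gently cycle 200 µl just above the film, keeping the dish free of knocks. If clusters turn up after transfer, sonicating will only give you small, tubulated vesicles, so repeat with less lipid.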